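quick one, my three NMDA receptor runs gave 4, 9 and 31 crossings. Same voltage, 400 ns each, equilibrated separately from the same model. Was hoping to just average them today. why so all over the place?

Most likely your runs settled into different pore states. With a mean near 15, counting noise is only about 4 crossings either way, so this spread is too large for independent crossings at one steady rate.

Plot cumulative crossings against time first. Different steady slopes suggest the runs diverged during equilibration, while bursts and plateaus mean the pore is switching and 400 ns samples too few switches.

Then compare the quiet and busy stretches. My first suspect is the M3 gate narrowing or drying, so check its radius and water count. If it's closing, rerun with gentle restraints, around 1 kcal/mol/Å², holding the M3 Cα atoms open. Next, look at the filter for rearranged asparagines or a parked ion, especially magnesium or calcium if present. Longer equilibration helps with the former, and omitting divalents with the latter. Finally, check for lipid tails in the pore, and keep them out during equilibration if you find any.

You can still average today. Report 15 ± 8 crossings per 400 ns (mean and standard error), show all three values, and call it preliminary. Don't drop the 31, which could be the only properly open run. For a firmer number, add three to five independent replicates.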